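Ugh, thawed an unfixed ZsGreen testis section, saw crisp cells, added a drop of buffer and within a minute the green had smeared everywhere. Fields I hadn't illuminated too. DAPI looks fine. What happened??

The ZsGreen almost certainly leaked out. It's a soluble protein, and freezing and thawing ruptures membranes, so the buffer let it diffuse away. DAPI looks fine because DNA stays put, and smearing in unilluminated fields rules out light damage.

That section won't recover, but the rest of the block should be usable.

1. For existing tissue, keep sections frozen until they go straight into 4% PFA for 10 to 15 minutes, with no buffer rinse first. Some spreading can still happen before the fixative acts.
2. If edges remain fuzzy, image sections dry immediately after thawing, or try formaldehyde vapor in a sealed container in the hood before wetting them. Aqueous mountant on unfixed tissue will cause the same smear.
3. For new samples, fix before freezing, which is the reliable solution. Nick the tunica, fix in 4% PFA overnight at 4°C, sink in 30% sucrose, and embed in OCT. ZsGreen normally stays bright without an antibody.

To check, photograph two neighboring sections dry, give one buffer and the other PFA, then wash and compare. If you need unfixed tissue for RNA, use the dry image as your map of the labeled cells. Keeping sections frozen until a rapid pass through 70%, 95% and 100% ethanol and xylene may also keep cell bodies marked, but that's uncertain for ZsGreen in testis, so check a spare slide for distinct cells first.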